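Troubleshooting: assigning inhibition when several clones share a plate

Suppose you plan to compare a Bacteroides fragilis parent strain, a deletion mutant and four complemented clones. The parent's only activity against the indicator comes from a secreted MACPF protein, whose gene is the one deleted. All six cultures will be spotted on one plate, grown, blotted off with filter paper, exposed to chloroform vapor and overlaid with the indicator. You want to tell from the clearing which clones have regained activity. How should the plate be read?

Read it in the ordinary way, assigning each zone to the spot beneath it. Position becomes misleading with strains that make the peptides bacteroidetocin A or B. After blotting and overlay, those strains often leave streaks and patches, sometimes far from where they grew, and each possible source has to be retested alone. The activity here comes from a MACPF protein. These proteins are not known to streak, so the six strains can share a plate.

1. Spot equal volumes of cultures at similar density, leaving room for a zone around each. Include the parent and the deletion mutant on every replicate plate.

2. Grow the spots anaerobically. Outline and label each one on the base of the dish so that you can find it once the cells are gone.

3. Blot off the growth, expose the agar to chloroform vapor in a fume hood, and let the vapor disperse fully.

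4. Mix the indicator into molten soft agar that has cooled enough not to harm it. Pour an even layer, let it set, and incubate anaerobically until the lawn is visible.

5. Check the controls. The parent should have a zone centered on its outline, and the lawn should grow over the position of the deletion mutant. If the lawn is too thin to read or the parent gives no zone, repeat with fresh cultures.

6. Look for a zone at each of the four remaining outlines, and record its diameter beside that of the parent on the same plate.

With the controls behaving as expected, score each clone with a zone around its outline as having regained activity, and score each clone covered by lawn as showing no detectable activity.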